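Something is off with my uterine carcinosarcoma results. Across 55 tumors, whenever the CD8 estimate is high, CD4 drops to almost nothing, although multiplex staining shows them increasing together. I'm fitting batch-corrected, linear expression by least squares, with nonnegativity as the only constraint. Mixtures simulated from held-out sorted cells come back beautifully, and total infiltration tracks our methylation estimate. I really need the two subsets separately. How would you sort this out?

Most likely a few signature genes are extremely expressed in your tumors. They dominate the squared error, tipping the signal shared by your similar CD4 and CD8 profiles one way or the other. Sorted-cell simulations and reference trimming miss them.

Pool each tumor's most expressed signature gene, remove that set from all tumors and the reference, and refit. Repeat until the Pearson correlation between CD4 and CD8 estimates exceeds -0.3, a rough stopping rule that doesn't prove accuracy. Record the removed genes and check that discriminating markers remain.

If that fails, bootstrap the signature genes within each tumor. Subsets trading places while their sum holds indicates an unstable split. Also refit uncorrected TPM, since batch correction can distort the few distinguishing genes.

Next, add tumor and stromal profiles, drop tumor-expressed markers, and use weighted least squares. Estimate total T cells first, then split them using genes such as CD8A, CD8B and CD40LG. Avoid CD4 itself, which macrophages express.

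Retest any fix with tumor background and outliers in your simulations, then against stained cases you haven't tuned on. If the split still fails, report total T cells and take the subsets from staining.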